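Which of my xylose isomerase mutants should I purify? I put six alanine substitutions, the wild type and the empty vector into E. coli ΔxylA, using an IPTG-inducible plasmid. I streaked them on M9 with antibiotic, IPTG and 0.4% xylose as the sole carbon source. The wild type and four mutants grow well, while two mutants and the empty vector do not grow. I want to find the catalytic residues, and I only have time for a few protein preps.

A hasty report would call the two failing positions catalytic, although an unfolded protein would fail in just the same way. They are the right two to purify, however, and your induced plates are a sound way to choose them.

Induction misleads when cells need only a trace of the product. With biotin, a few hundred molecules per cell will do, so an overproduced enzyme can sometimes support growth even without its nucleophile. Such mutants have to be scored at the lowest expression that lets the wild type complement. Your cells get all their carbon and energy from xylose, and it has to pass through the isomerase. A trace of activity cannot meet that demand, so keep the IPTG and proceed as usual.

1. Restreak independent colonies of each construct on the same medium, with wild type and empty vector alongside. Score them together once the wild type has grown well.
2. Streak the set on M9 glycerol with antibiotic and the same IPTG concentration. Growth there shows that the failing strains are viable and tolerate expression.
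3. Sequence the two failing plasmids to exclude unintended changes.
4. Compare soluble protein from induced cultures on a gel. If a mutant is absent or insoluble, its failure tells you little about catalysis.
5. Purify the soluble candidates and the wild type, and check folding by circular dichroism or thermal shift.
6. Measure initial rates across a matched enzyme dilution series, staying where rate is proportional to enzyme concentration. A single endpoint with excess enzyme can hide a defect.

A folded mutant with a large loss of activity is a good catalytic candidate, although impaired substrate or metal binding could also explain it. The four growers retain substantial activity, though not necessarily the wild-type level, and they can wait.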